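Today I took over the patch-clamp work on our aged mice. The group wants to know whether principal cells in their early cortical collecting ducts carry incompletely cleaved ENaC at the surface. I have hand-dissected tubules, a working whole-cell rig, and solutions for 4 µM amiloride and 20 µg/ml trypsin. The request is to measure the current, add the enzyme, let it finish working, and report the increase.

The segment matters here, because collecting duct current grows during recording even without enzyme. Letting trypsin "finish" would count that growth and overshoot a response that usually starts falling after 3–5 minutes.

I will keep amiloride cycling every two minutes, add trypsin at zero, and express the amiloride-sensitive current at +3 minutes relative to −1 minute. Other cells from these mice will get a mock switch, and I will subtract their average ratio from each trypsin ratio. Those times are one laboratory's, so I will first check washout and peak timing myself.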